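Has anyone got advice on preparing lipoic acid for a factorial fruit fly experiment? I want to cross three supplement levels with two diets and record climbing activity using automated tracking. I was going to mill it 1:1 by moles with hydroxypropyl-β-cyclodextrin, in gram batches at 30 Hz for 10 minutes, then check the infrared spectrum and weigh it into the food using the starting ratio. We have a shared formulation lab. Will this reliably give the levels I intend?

Not reliably. That milling recipe can give powder with about a third less lipoic acid than expected, and the carbonyl band still shifts as though all were well. Every supplemented group would be underdosed, however well you replicate.

Use a spray dryer. Per gram of solids, take 0.87 g of cyclodextrin dissolved in 50 mL of water and stir in 0.13 g of lipoic acid at 40 °C until dissolved. Run with a 120 °C inlet at around 4.4 mL/min, aiming for a 54 °C outlet.

Is that certain to work? For this drug and cyclodextrin, spray-drying is known to retain essentially all the drug. It does not guarantee your particular batch or its survival in fly food, and light can still degrade it. Dissolve a few portions in 1:1 methanol and water and check them by HPLC on C8 at 215 nm, following up anything well over 100%.

Freeze-drying also shows no apparent loss, but its powder is bulky, more light-sensitive and can assay implausibly high. Choose spray-drying, keep the product dark, and weigh by the starting ratio once the assay confirms it.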